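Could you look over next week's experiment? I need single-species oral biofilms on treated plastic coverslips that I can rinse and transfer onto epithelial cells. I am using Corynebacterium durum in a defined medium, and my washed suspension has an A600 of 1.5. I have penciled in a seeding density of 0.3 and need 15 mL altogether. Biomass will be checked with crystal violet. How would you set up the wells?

Most people would simply seed at 0.3, and that is the right choice for you. A dense start can backfire when Porphyromonas gingivalis is grown alone for several days on plastic. For that organism, admittedly on thin evidence, one begins at 0.01 and tries fewer cells if attachment disappoints. You are growing C. durum in defined medium, where biofilms do form from 0.3, so keep your planned density.

The stock volume is the target absorbance times the final volume, divided by the stock absorbance. Here that is 0.3 × 15 ÷ 1.5, or 3 mL, which you should mix with 12 mL of fresh medium. Cover each coverslip with an equal volume and incubate under your normal conditions for this species. Include one coverslip in uninoculated medium and a few inoculated spares.

At harvest, rinse them all gently in PBS. Stain the spares and the uninoculated coverslip, and subtract the latter's reading as background. Once you have confirmed that a film remains, move the unstained biofilms to your epithelial cultures.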